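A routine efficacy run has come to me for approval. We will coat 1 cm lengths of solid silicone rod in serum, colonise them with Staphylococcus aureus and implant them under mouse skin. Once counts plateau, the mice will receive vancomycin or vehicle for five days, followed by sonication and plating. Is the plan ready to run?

An agent has to find its way to material on an implant, so I should ask whether any of that material is hidden. Hidden targets look more resistant than they are. Protein clumped on beads digests poorly at room temperature, possibly because the enzyme can't penetrate the clumps.

With subcutaneous catheters, the hiding place is the lumen. It has no flow and plugs with tissue and immune cells, probably keeping antibiotic out, which is why those pieces get split and placed open side down.

These rods are solid, however. There is no channel to plug, and the biofilm grows on the outside, already facing tissue. Splitting would expose nothing that needs treating.

I'll approve the plan as written. We'll implant the rods whole, average log10 counts within each mouse, and subtract the treated mean from the vehicle mean.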